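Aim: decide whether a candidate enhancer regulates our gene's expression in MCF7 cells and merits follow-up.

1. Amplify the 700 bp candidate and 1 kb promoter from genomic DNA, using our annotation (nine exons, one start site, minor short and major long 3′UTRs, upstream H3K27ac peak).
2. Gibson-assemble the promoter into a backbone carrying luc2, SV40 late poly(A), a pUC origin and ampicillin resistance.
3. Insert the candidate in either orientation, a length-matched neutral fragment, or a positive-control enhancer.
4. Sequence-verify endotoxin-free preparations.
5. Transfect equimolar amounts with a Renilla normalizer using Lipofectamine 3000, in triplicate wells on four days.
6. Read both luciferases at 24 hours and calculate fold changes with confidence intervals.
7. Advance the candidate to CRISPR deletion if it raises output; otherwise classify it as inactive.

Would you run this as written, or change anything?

The reporter stands in for the endogenous gene, so what matters is whether its substituted parts could change the answer. Insert length and orientation are controlled, and using the gene's own promoter addresses enhancer compatibility. Cryptic transcription from the pUC origin or competition with the Renilla promoter could inflate a ratio, but CRISPR deletion would expose a false positive. A false negative is more costly because the candidate is never examined again.

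The most consequential substitution may be at the 3′ end. With one start site and two 3′UTRs, the gene probably chooses between polyadenylation sites, and the scarcity of the short form suggests that the proximal site is weak. Enhancers can influence cleavage efficiency as well as initiation, plausibly through processing factors recruited to the transcription machinery. The SV40 late signal is already very efficient, leaving little room for such improvement. Sharing it across constructs does not cancel the problem, because it could remove the very step on which the candidate acts. An element that increases production of the short isoform could therefore look neutral, while a conventional positive control works perfectly.

Plasmids also lack native chromatin and genomic spacing. That is an acceptable limitation for a screen, although it restricts what a negative result means. The H3K27ac peak supports regulatory activity without revealing which step is regulated.

The plan should run with two changes. First, build parallel candidate and neutral constructs in which the gene's proximal polyadenylation site, with its flanking sequences, replaces the SV40 signal, and advance a candidate that raises output in either backbone. A larger fold change with the native site would suggest altered processing, making isoform abundance the relevant readout after deletion. Second, record a negative in both as no activity detected in these reporters, rather than inactive. It is uncertain whether this candidate affects processing, but fairly clear that the current design would risk discarding it if it did.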